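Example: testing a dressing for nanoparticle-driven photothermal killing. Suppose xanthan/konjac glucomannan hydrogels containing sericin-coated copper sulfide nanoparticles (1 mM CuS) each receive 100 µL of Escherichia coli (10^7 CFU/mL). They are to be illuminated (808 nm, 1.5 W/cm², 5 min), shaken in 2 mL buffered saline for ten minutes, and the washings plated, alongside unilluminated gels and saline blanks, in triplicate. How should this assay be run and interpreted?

Let's first ask whether the laser could kill without CuS. We deliver 450 J/cm², but water absorbs only about 2% per centimetre at 808 nm, giving roughly 2°C of warming even without heat loss. The polysaccharides and E. coli also absorb very little there. Killing within five minutes needs temperatures around 55°C or above, which strongly absorbing CuS can plausibly supply and background absorption cannot.

Could copper leakage or bacteria sticking to the gel lower our counts? Both could, but comparing dark gels with saline blanks measures those losses. Heating might alter retention, though it would need to cut recovery a hundredfold to mimic a two-log kill, which is unlikely with a surface inoculum and thorough shaking.

So we run the assay as planned, covering the whole inoculum with the beam, matching contact times, recording temperature and plating serial dilutions promptly. Full recovery of our million cells gives about 5 × 10^5 CFU/mL. We report the log reduction against dark gels, with the detection limit, and read a large drop as nanoparticle-driven photothermal killing, possibly assisted by copper or reactive oxygen species. An illuminated CuS-free gel would document that attribution and should show little killing.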